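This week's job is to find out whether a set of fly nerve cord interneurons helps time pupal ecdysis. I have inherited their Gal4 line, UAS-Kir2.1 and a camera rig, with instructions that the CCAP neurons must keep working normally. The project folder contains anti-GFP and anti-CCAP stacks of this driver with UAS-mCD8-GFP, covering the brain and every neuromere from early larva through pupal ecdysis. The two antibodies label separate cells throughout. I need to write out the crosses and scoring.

My first question is whether anything has to be subtracted from this pattern. When a driver includes the CCAP neurons, protecting them depends on supplying enough Gal80, and the line bearing their name can fall short. With MIP-Gal4, CCAP-Gal80 leaves activity in the cells of abdominal neuromeres 1–4 that initiate ecdysis, so there I would reach for Burs-Gal80 or Pburs-Gal80.

Here, GFP and CCAP are in separate cells. The stacks use my own driver, include neuromeres 1–4 and run through the stage I will score. There is no detectable Gal4 activity in those neurons for Gal80 to oppose, so an ordinary silencing cross is right.

1. I'll cross the Gal4 line to UAS-Kir2.1. For parental controls, I'll cross each separately to our background strain, giving the same copy number of each transgene as in the experimental animals.
2. I'll rear all three groups together on the same food, at 25°C and similar density.
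3. I'll collect white prepupae, note their collection times and keep them humid. Recording will begin well before pupal ecdysis, which comes about twelve hours later, with all genotypes represented in each session.
4. I'll code the videos and mark the onset of pre-ecdysis and the onset of ecdysis without knowing the genotype. Subtracting the first time from the second gives each animal's interval, which should be around ten minutes in controls.
5. I'll keep filming for at least two hours after pre-ecdysis begins, so that long delays are captured. Animals that have not switched by then will be reported as such and kept in the analysis.
6. I'll compare the silenced group with both controls and report the size and uncertainty of any shift.

If timing differs from both controls in the same direction, I can attribute the change to silencing the neurons in this driver's pattern. I'll set up the three crosses today.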